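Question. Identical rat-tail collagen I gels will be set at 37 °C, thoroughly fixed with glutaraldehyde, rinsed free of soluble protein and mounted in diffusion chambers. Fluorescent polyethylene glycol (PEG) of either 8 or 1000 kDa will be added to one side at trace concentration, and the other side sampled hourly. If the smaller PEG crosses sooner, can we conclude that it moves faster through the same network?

Model answer. Comparing polymers can mislead when they help to shape the material being tested. By occupying space around assembling molecules, they can change what gets built. At 100% fractional volume occupancy, 8 kDa PEG makes collagen form long, thick bundles, surpassing gelation at 4 °C. Larger PEG yields shorter, thinner fibers, possibly through viscosity, and uncrowded collagen is finest. Gels cast that way would be different networks.

This requires a crowded solution while fibers are forming. Here they are already formed and crosslinked when a mere trace of PEG arrives, so both probes meet the same architecture.

The straightforward conclusion holds: the smaller PEG moves faster through this network, as expected from its smaller hydrodynamic radius. Run the chambers as planned, and compare transport rates across replicate gels.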